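The glycine test is meant to separate two subspecies of Campylobacter fetus, one of which causes a notifiable cattle disease. Growth on 1% glycine supposedly excludes that one. I read, however, that some of its strains tolerate 1.1%, and so are misidentified.

PCR sizing is meant to find fly mutants after a transposon jumps out. Yet a line with a normal band can lack detectable protein, possibly owing to a small regulatory lesion farther away. The biology is unrelated, but both rules mistake a description of most positives for a definition of all.

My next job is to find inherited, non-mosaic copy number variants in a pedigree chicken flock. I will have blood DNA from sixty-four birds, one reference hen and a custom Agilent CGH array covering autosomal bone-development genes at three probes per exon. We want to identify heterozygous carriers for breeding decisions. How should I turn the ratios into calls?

If I define a variant by a high score, I too will be treating a common attribute as an essential one, and will miss whichever group lacks it. My tolerant strains and normal-looking flies would be birds with single-exon changes. ADM-2 gives credit for length, so on human arrays, real few-probe variants often only edge past 6 while broad, shallow artifacts can survive 8. Going to 8 can cost half the true calls and buys little precision. I suspect the same in chickens, where we would end up breeding from unrecognised carriers.

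I will start at 6 with Fuzzy Zero off, taking intervals of two probes upward with absolute mean log2 ratios above 0.3. Next I will require a third of the probes, or two in a three-probe call, to reach +0.5 or −0.8, and look through every profile. Those cutoffs are borrowed, so before adopting them I will test short calls, both kept and rejected, by qPCR, and relax the cutoffs if real variants are failing.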